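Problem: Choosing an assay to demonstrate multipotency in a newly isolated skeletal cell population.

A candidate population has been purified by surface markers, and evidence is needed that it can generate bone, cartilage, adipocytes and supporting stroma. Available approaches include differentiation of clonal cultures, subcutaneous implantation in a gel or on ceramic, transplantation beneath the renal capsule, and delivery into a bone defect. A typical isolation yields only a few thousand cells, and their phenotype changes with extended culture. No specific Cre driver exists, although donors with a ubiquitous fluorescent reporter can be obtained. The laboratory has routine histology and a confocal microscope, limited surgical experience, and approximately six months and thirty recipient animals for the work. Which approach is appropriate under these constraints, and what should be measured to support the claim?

I would transplant freshly sorted, reporter-labeled cells beneath the renal capsule, supported by clonal cultures. This vascular site suits small cell numbers and avoids expansion. Spend the first month learning the surgery from an experienced operator.

Implant 2,000 to 5,000 cells in about 2 µL of Matrigel per histocompatible recipient. Allow six mice for a pilot, twelve for candidate cells, eight for the marker-negative fraction and four for gel alone. Use at least three independent sorts, harvesting at about two weeks for cartilage and six to eight for marrow.

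On fixed, EDTA-decalcified cryosections, quantify reporter-positive cells in each lineage, since the host also contributes:

- Bone should show osteocalcin and embedded osteocytes.
- Cartilage should show collagen II, with Safranin O on adjacent sections.
- Adipocytes should show a perilipin-positive rim, supported by Oil Red O, with known fat as a control. Round holes alone do not count, since they may be residual Matrigel even at eight weeks.
- Stroma should show LEPR or CXCL12 beside sinusoids and host hematopoiesis. Look for megakaryocytes and erythroid precursors to distinguish this from inflammatory infiltrate.

Bulk grafts establish only population potential. To claim individual multipotency, sort single cells, expand briefly and split each clone among bone, cartilage and fat assays, reporting the fraction forming all three. This also tests adipogenesis, which renal grafts may underrepresent.

If the surgery proves unreliable, use subcutaneous ceramic, accepting that it needs more cells and rarely yields cartilage. Subcutaneous gels often fail with so few cells, while bone defects are better for testing repair.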